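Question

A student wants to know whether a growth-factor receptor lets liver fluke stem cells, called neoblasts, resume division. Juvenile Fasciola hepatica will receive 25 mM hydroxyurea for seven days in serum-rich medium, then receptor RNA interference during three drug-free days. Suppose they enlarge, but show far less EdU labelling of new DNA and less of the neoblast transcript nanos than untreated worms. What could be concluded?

Model answer

The design reads a missing response in cells that have already endured a prolonged, intense treatment. Such treatments can progressively remove or disable cells, and the resulting deficit is then attributed to the mechanism under study. Likewise, deleting an inhibitory receptor subunit in adult mouse hypothalamus can eventually kill neurons, probably by overexciting them, so apparent effects of signalling may be effects of a lesion.

Here hydroxyurea could leave neoblasts unable to divide whatever the receptor does. The student would overestimate the knockdown's effect and might declare an irrelevant receptor essential.

Nothing about the receptor follows. Seven days at 25 mM cannot be treated as a reversible arrest. Even without knockdown, worms are growing three days after washout while EdU-positive nuclei remain scarce, so nanos should also stay low. The cells may die, although that is unproven. The student should pilot lower doses, shorter exposures and longer washouts, using a final 24-hour EdU pulse and age-matched controls. A missing rebound becomes informative only at a dose where proliferation recovers in drug-treated worms given control RNA.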